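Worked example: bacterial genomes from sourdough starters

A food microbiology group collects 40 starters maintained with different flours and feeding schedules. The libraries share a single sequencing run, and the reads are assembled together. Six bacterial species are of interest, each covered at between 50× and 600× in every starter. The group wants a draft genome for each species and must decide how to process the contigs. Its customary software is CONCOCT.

Use CONCOCT as usual, with all 40 starters. Retain contigs above about 1 kb, divide long ones into 10 kb fragments, and map each starter's reads independently. Cluster with the resulting 40-column coverage table, rejoin the fragments, and evaluate each bin using single-copy genes and reference taxonomy.

The deciding quantity is depth within each sample. When many libraries share a budget and fall to 1–2×, random counts and pseudocounts deform the logarithmic profiles on which CONCOCT relies. Such projects are better served by concentrating reads in fewer samples or by modeling counts with a multinomial mixture. These starters provide at least 50×, equivalent to hundreds of short reads per kilobase. Their profiles are well measured, and every starter can contribute abundance contrast. Neither reducing the collection nor changing software is called for, although closely related strains may still share a bin.

Published experience with sample number is uneven, and no universal depth threshold exists. Readers can confirm the choice by simulating a comparable community at these depths and measuring binning precision and recall.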